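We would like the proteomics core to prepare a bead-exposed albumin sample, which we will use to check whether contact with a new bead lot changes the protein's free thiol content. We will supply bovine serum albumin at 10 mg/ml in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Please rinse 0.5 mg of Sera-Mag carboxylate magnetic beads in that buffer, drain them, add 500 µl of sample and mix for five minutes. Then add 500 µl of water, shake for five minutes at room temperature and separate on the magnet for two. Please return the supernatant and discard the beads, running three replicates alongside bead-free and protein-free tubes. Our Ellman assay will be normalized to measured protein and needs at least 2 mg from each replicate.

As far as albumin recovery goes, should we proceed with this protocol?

Each replicate contains 5 mg of albumin and needs to return 2 mg, so I would have to lose more than 60% before the assay ran short. With only 0.5 mg of beads, that means the beads carrying away six times their own mass in protein.

These beads can collect a great deal of protein in the usual cleanup procedure, which makes me look twice at keeping the supernatant. That capture, however, depends on adding enough ethanol or acetonitrile to make protein aggregate onto them. Here I would be adding water. The mixture ends up at 5 mg/ml albumin in 125 mM MES with 0.5% of each detergent, and I see nothing in that dilution to drive precipitation.

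Ordinary adsorption is the next possibility. At pH 6.0, albumin is above its isoelectric point and carries a net negative charge, as do the carboxylate beads. Bound SDS should increase that repulsion, and both detergents discourage hydrophobic sticking. Some protein may still attach, but a surface coating on this quantity of beads should amount to tens of micrograms at most, far short of the 3 mg we can afford to lose.

That leaves handling and measurement. Rinsing and draining the beads keeps their storage liquid from appreciably changing the buffer. Two minutes on the magnet should clear a milliliter of this thin solution, and even leaving 50 µl behind to avoid the pellet would cost only 0.25 mg. The bead-free tubes will account for losses to plastic, while the protein-free tubes will show any background contributed by the beads. Because the thiol result is normalized to measured protein, a small difference in recovery should not look like a change in thiol content.

I expect well over 4 mg back from each replicate and am very confident of exceeding 2 mg. I would proceed with the protocol as written.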